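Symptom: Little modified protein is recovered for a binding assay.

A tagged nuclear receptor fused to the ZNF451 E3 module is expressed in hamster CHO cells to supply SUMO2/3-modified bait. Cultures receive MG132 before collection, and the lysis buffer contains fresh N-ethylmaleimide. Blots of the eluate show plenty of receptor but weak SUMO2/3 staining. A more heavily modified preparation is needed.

Remedy: Prepare the next batch without MG132. Proteasome inhibition can weaken this module's output, most likely by stranding SUMO2/3 on other proteins. Support for this is slim and reports conflict, so split one culture between drug and vehicle and compare SUMO2/3-to-tag ratios after pulldown. Blot the lysates for free SUMO2/3 too. If the drug lowers both while receptor levels hold, suspect depletion. Restore it only if it improves the signal.

For control bait, disable both of the module's SUMO-interacting motifs, because single mutants can still drive modification in cells.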